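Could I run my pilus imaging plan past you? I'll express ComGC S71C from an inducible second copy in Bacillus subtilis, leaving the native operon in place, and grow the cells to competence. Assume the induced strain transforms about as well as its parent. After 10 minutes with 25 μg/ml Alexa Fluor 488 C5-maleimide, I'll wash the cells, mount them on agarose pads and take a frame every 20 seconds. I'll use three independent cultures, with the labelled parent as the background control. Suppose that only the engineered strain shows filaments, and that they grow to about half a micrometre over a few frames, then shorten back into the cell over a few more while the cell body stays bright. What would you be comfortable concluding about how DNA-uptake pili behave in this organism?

Let's start with what is glowing. The labelled parent shows no filaments, so we can tie them to the engineered ComGC. Since we washed out the free dye, a filament that grows during the movie must be drawing on subunits that were already labelled, which fits assembly from a pool in the membrane.

Could the cysteine spoil folding or assembly, leaving us watching defective pili? Native ComGC is still present, so normal transformation does not prove that the variant works alone. It does tell us that the variant is not appreciably poisoning the machinery. A badly folded subunit would mostly be degraded or excluded, or would stall assembly, whereas ours enters filaments that both grow and shorten. To be misled, we would need a separate class of nonfunctional but dynamic pili alongside invisible working ones. With both subunits feeding the same machinery, mixed pili are much more likely. Modest changes in length or speed remain possible.

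Could the shortening be optical? Bleaching would dim a filament along its length rather than move its tip steadily inwards, and the body stays bright. A filament could swing out of focus, but the pad restricts that, and it would hardly produce orderly growth and shortening along one axis across three cultures. Breakage would look like an abrupt loss.

So we can comfortably conclude that B. subtilis makes short, dynamic ComGC-containing pili that extend and retract. Half a micrometre in about a minute gives a rough speed of 5–10 nanometres per second, although 20-second frames and a length only about twice the resolution limit make that approximate, and we could miss faster events. The behaviour fits a model in which pili capture DNA and draw it towards the cell. Showing that directly would take imaging with labelled DNA, and these movies do not tell us what powers retraction.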